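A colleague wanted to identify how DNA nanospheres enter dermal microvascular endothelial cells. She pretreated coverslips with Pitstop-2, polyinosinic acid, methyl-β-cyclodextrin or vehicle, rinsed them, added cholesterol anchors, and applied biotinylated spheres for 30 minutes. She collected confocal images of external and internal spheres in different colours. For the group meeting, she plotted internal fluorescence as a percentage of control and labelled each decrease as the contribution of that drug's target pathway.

Internal fluorescence depends on how many spheres attach as well as on how readily they enter, and inhibitor pretreatment can reduce both. This holds even for anchors that should need no endocytic machinery. She should expect her external images to be dimmer too, in which case her labels may credit pathways with losses that happened at attachment.

She can begin with the images she has.

1. Verify the staining. Fixed cells should have been saturated with one streptavidin colour before permeabilisation and the second colour. Coverslips that were never permeabilised should show almost none of the second.

2. Remove background and obtain per-cell intensities. For each drug, compute S = treated external / vehicle external and I = treated internal / vehicle internal, keeping each ratio within one dye.

3. Show S beside I on the slide. This is the most important change. Where I is far lower, entry was probably hindered. Where they are close, weaker attachment may be the whole explanation.

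The remaining steps need fresh coverslips.

4. Titrate the drugs against binding and cell health. Pitstop-2 leaves little room, as 10 µM may be usable while 20 µM can stress cells and disrupt binding.

5. Match buffers and treatment order throughout, and hybridise a fluorescent complement to the anchors to see whether loading has changed.

6. Vary anchor concentration under vehicle and draw internal against external signal. Uptake tends to change less than binding, so a drug point beneath this curve is better evidence than I/S.

7. Add click-anchored spheres, unanchored spheres and a 4 °C binding assay. A cyclodextrin effect that largely disappears without cholesterol anchors points to disturbed anchoring.

These controls are reasoned rather than validated, and the binding loss has a small evidence base and no established cause. Her own external channel should decide how much it matters here.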